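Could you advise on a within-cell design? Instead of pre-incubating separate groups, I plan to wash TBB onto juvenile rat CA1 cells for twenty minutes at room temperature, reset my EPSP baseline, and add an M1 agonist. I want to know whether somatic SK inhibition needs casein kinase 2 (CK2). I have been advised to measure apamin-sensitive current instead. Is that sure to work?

Yes, it directly tests the somatic inhibition you care about. It has not been compared with spine measurements, so keep synapses out of your conclusion.

Washing TBB in does not protect your EPSP design. CK2 inhibitors slow decay within twenty minutes, TBB even when SK is blocked, and resetting the baseline hides that just as pre-incubation does. The agonist can then seem inert despite reducing somatic SK current by roughly half. The picture varies from lab to lab, so check raw decay during TBB against a timed vehicle wash.

For the main experiment, proceed as follows.

1. Give slices at least an hour in vehicle, 10 μM TBB or 10 μM TMCB.
2. Perforate with 80 μg/ml gramicidin, with 1 μM TTX and 10 μM XE-991 in the bath.
3. Evoke tails at −50 mV after 100 ms at +10 mV, during baseline, agonist and then 100 nM apamin.
4. Subtract the apamin trace and divide agonist current by baseline current.

Compare groups using confidence intervals, and take a clear move toward 1 with the inhibitors as support for a CK2 requirement.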